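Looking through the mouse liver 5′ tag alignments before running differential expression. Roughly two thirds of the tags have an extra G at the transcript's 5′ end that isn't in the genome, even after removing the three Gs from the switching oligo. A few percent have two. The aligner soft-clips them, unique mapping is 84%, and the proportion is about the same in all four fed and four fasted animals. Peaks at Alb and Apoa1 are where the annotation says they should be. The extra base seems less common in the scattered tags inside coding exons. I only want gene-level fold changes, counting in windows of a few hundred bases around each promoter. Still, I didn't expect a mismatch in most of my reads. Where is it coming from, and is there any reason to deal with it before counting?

That G comes from the cap, and you can count the reads as they are. Reverse transcriptase copies the cap's methylguanosine into a C, which appears as an unencoded G in your read. The occasional second G reflects additional nontemplated addition.

It's a good sign, because it marks capped ends. The scattered exonic tags have it less often because many come from broken RNA or internal switching.

Soft-clipping already handles it, and any one-base ambiguity is irrelevant in your windows. With similar proportions in fed and fasted animals, there's no reason to expect biased fold changes. Count by strand using the aligned 5′ position, then run DESeq2 or edgeR. Keep the tags without an extra G too, since many are real starts.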